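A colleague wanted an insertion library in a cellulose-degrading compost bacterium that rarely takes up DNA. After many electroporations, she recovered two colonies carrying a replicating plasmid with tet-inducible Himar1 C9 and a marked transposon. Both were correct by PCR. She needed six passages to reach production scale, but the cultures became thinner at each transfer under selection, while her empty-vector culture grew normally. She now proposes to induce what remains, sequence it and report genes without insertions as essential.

That report would label many dispensable genes essential, because a failing culture may yield only a few insertions, some from clones that arose before induction. Leaky C9 could be destroying donor plasmids or disrupting essential genes during expansion. The losses compound: losing a fraction p per generation leaves a relative yield of (1 − p)^g after g generations.

She should rebuild with Himar1 E137K, keeping glutamine at position 131, under both tet control and a theophylline riboswitch. Inducing more cells can compensate for lower activity, provided the strain survives. This design is stable and active in Chlamydia, but needs checking in her isolate, where premature transposition is only a suspected cause.

She should passage new transformants under selection at least six times beside empty-vector, transposon-only and transposase-only controls. If only the complete construct declines, she should weaken translation further or use Q131R-only or wild-type enzyme.

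Once it is stable, she can test the inducers separately and together, expand, and sequence induced and uninduced samples. Essentiality calls should wait until unique chromosomal junctions plateau across pooled, adequately sequenced independent inductions.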